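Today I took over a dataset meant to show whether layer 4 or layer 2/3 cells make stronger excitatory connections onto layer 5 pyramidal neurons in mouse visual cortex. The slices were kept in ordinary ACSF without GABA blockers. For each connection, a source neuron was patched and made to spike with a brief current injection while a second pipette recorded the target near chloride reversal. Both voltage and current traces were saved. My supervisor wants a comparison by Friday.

I should compare the unitary currents directly, using the standard paired-recording analysis. The absence of GABA blockers made me pause, because input from different layers can be unevenly underestimated when it is mapped by one-photon glutamate uncaging. There, glutamate reaches fast parvalbumin interneurons along with the excitatory cells, and the interneurons apparently suppress spikes that the experimenter meant to evoke. Such maps call for a short period of halorhodopsin silencing around every flash.

But these source neurons were driven individually through a pipette. Nothing excited the surrounding interneurons ahead of them, and I can see each presynaptic action potential in the voltage trace. I have no missing spikes to recover and no reason to repeat the work with an opsin.

I'll apply our usual series resistance criteria, align the sweeps to the presynaptic spike and average them, including release failures. Then I'll measure one amplitude per connected pair and compare the two source layers, accounting for pairs from the same animal. I'll present connection probability separately and mention that cut axons can lower it.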